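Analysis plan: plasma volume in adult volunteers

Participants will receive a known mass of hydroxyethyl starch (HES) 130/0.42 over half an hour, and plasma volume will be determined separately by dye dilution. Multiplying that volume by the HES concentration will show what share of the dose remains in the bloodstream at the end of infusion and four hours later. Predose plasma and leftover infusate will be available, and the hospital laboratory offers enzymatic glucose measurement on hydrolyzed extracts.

Each plasma sample contains the starch that has survived cleavage and excretion since the first drop entered the vein. The survivors are richer in hydroxyethylated glucose, which enzymatic assays cannot detect. In pigs, most of this enrichment is complete when a half-hour infusion ends, leaving total-glucose results roughly 15–30% above infusate-calibrated enzymatic results then and for four hours. Enzymatic values could thus understate even our initial retention.

Plasma and infusate standards will undergo hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization. We will measure total glucose (T) with o-toluidine and unsubstituted glucose (U) enzymatically. At both times, the retained share will equal o-toluidine HES concentration × plasma volume/dose.

Only predose plasma, spiked ice-cold and processed without delay, will be used to establish assay agreement. No post-infusion sample will be assumed to match the infusate.

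Because size and timing in humans are uncertain, we will calculate substitution as 1 − U/T and assess the step from infusate to first sample separately from the later change.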